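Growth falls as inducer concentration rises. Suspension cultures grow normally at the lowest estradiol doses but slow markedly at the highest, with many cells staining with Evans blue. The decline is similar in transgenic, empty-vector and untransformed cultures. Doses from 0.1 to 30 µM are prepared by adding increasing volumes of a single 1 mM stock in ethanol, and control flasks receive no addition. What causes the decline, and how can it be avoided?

The likeliest cause is ethanol toxicity. Reaching 30 µM from a 1 mM stock adds 3% ethanol, and even 10 µM adds 1%, compared with just 0.01% at the lowest dose. Because untransformed cells suffer equally, neither the transgene nor the induction system is responsible. Estradiol itself could contribute at the top dose, but the untreated controls cannot separate it from its solvent.

To check, grow untransformed cells with no addition, 3% ethanol alone, 0.1% ethanol alone, and 30 µM estradiol delivered in 0.1% ethanol. Compare growth and Evans blue staining. If 3% ethanol reproduces the damage and the other cultures stay healthy, the solvent explains it.

For the next dose series:

- Make a 30 mM stock, about 8.2 mg/mL, in ethanol or DMSO, and store tightly capped aliquots at −20 °C.
- Dilute it into a separate 1,000-fold stock for each dose, so every flask receives 50 µL per 50 mL.
- Give the controls the same volume of the same solvent.
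- Swirl as you add it, since estradiol is poorly soluble in water and may precipitate at the highest doses.

If growth still falls with the solvent held at 0.1%, shorten the exposure or use the lowest dose that gives adequate expression. Around 2 to 10 µM is usually plenty.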